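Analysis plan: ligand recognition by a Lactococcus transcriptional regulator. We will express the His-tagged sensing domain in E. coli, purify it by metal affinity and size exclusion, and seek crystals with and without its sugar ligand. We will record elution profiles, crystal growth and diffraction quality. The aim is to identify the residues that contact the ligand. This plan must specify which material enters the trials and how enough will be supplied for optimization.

The central rule is that each resolved species will be screened separately while fresh. In at least one comparable preparation of a bacterial protein, crystals are reported only from the dimer, which starts as the lesser peak. Refrigeration reportedly makes it the greater peak within about three days, but also progressively impairs crystallization. We will therefore judge material by the crystals it gives, without presuming that our domain favours either form.

1. We will collect monomer and any dimer as distinct pools, however small either is. Retaining only the dominant peak could discard the useful species.
2. Each pool will be concentrated and screened immediately, with and without ligand. We will start at 15–20 mg/mL, which is workable for that other protein, and adjust for solubility.
3. Unused protein will be flash-frozen in liquid nitrogen. It will count as usable stock only once a thawed aliquot has crystallized.
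4. Hits will be repeated and recorded by pool and time since separation. If the monomer serves our purpose, optimization will continue with fresh monomer.
5. If a reproducible hit requires more dimer than we obtain, we will set replicate drops with fresh dimer. A small unseparated portion of that same preparation will be held at 4 °C for three days.
6. We will then separate that portion and immediately set its dimer in the same condition at the same concentration. The comparison is necessary because storage might cause damage, such as oxidation or clipping, that another separation would not necessarily remove.
7. At equal times after setup, we will compare how consistently crystals appear and how good they are. A larger dimer peak will not count as success.

If the aged dimer does as well as the fresh, we will try ageing a larger portion. If it does worse, we will drop ageing and supply optimization from new preparations.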